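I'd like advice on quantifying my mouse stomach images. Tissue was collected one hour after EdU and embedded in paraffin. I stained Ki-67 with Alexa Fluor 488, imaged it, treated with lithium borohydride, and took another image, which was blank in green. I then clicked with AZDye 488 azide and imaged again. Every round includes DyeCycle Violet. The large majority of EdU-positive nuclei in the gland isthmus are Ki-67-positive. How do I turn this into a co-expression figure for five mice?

You can use an ordinary per-nucleus count. Sharing the green channel causes trouble when the antibody is imaged after the click, because clicked AZDye 488 withstands borohydride and shows up as false marker staining. You recorded Ki-67 before any azide dye touched the section, so EdU cannot have contributed to that image. Your blank intermediate image also shows that Ki-67 fluorescence did not pass into the EdU round, and prior borohydride does not noticeably affect clicking.

Register the images on DyeCycle Violet and segment nuclei from that stain. Outline the isthmus by the same criteria in every animal. Measure Ki-67 from the first image and EdU from the last, setting thresholds with your usual negative controls. For each mouse, calculate 100 × double-positive nuclei / EdU-positive nuclei, then plot the five values with their mean and spread.

High overlap makes sense, since cells that were copying DNA an hour before collection should mostly still be cycling. Report it as co-expression and state the staining order in your methods.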